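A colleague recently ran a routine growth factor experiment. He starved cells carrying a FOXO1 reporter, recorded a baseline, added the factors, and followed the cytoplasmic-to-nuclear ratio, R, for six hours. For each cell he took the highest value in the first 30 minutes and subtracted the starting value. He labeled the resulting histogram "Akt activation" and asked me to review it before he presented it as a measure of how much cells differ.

The histogram probably overstates Akt activation, and some of its spread may have another source. Akt does switch on within minutes, but the reporter's early movement is not necessarily specific to it. In starved MCF10A cells receiving EGF plus insulin, specificity arrives only after about an hour. Other kinases are the likely cause, although their identities are unconfirmed. His subtraction removes only what was present before the stimulus.

My main recommendation was to rescore the existing movies. He should take each cell's median R from 90 to 360 minutes and subtract its median across the last 30-60 minutes of baseline. Where a cell divides, he should stop its trace about 75 minutes before R plunges, since that plunge comes from mitotic morphology.

That window is provisional, because the timing may change with the cell line, construct or growth factors. To validate it, he should image unstimulated cells beside stimulated cells pretreated with vehicle, MK2206 alone or ipatasertib alone, using the smallest fully effective doses. At each time, he should divide the population median change from baseline under each drug by the corresponding change under vehicle. Scoring can start when both quotients stay near zero, with the same window applied to all cells.

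I warned him to expect the inhibited cells to respond at first. A working drug gives a short-lived rise and then a low trace, while the vehicle trace stays high. In the final window, inhibited cells should score about as low as unstimulated cells, or lower. Adding a drug to cells already on the plateau should also bring R down.

Since he cares about variation, he must check saturation too. Strong stimulation can make cells look alike for 4-8 hours, so traces packed at a ceiling call for a weaker stimulus or longer movies. Any claim about the first 30 minutes should rest on Akt or PRAS40 phosphorylation.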